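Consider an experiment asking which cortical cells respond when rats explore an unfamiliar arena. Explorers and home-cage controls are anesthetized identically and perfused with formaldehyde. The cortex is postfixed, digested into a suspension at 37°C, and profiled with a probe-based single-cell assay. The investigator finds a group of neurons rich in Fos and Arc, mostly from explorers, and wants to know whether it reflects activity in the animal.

Counts of this kind record the RNA that accumulated up to the moment transcription stopped. When living tissue is digested, that moment comes after dissociation, and cells have time to switch on activation genes. Digesting on ice reduces this response without abolishing it, so agreement between warm and cold preparations cannot establish native expression. Such experiments call for 4-thiouridine in the digestion buffer, with labeled intact animals for comparison.

Here the order of operations settles the matter. The cortex was fixed before it met any enzyme, and fixed cells cannot transcribe. The warm digestion could not have produced Fos or Arc RNA, and a label added to it would have nothing to mark.

The analysis therefore proceeds in the ordinary way. Filter poor cells and doublets, assign cell types, and sum the counts for each type within each rat. Compare explorers with controls, treating animals as replicates and checking that cell recovery is similar. Keep the activation genes in the analysis, because regressing them out would erase the signal. A consistent increase can be read as a response in the living rat.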